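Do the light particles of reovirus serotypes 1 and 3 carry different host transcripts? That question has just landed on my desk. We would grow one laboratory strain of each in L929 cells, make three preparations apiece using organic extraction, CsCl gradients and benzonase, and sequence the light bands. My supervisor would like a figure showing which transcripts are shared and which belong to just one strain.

Comparing the two bands directly will not give me that figure. Host RNA reaches this gradient position and outlasts benzonase even when the L929 cells were never infected. My shared set could thus be common background, and an apparent difference could reflect how much of each library that background occupies. Each strain first needs its own comparison with a capsid-free fraction.

At the bench, I will pair every preparation of 2 × 10^8 infected cells with 2 × 10^8 uninfected cells, handled the same way throughout. I will mark where each strain's band sits and pull 250 µL from its mock tube at that height. These fractions get sequenced with the bands.

For the analysis, my edgeR filter will be counts per million (CPM) above 1 in at least two samples. Within each strain, I will demand a rise of eightfold or more over mock, adjusted p < 0.01, and a mean log2 CPM greater than 0.5 in its light particles. RT-qPCR of equal band and mock volumes will check the hits.

I also want whole-cell RNA sequenced from infected and uninfected cultures at harvest. One strain might merely induce a transcript more strongly, and an uninfected mock cannot represent background created by infection.

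Someone will ask about 18S. Its reads can be abundant without significant enrichment, though I cannot assume that holds for every strain. To compare amounts, I would treat equal volumes of dialysed band and mock, from matching cell numbers, with benzonase at 1 U/µL for 1 h at 37 °C, then add EDTA. I would extract with a recovery spike and run 18S RT-qPCR beside an extraction blank and no-RT reactions. If the mock greatly exceeds the blank and lies within two cycles of the band, background can cover much of the signal. Otherwise the mock cannot explain it, and I would need a direct enclosure test.

Accepting that RNA swept up at random may be missed, I will draw the figure from the two mock-enriched lists and title it "Candidate cargo".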